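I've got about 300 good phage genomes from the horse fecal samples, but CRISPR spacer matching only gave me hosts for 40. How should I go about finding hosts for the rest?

Your biggest gain will probably come from horse-specific host genomes, since public databases cover equine gut microbes poorly. I'd work in this order.

- Bin bulk metagenomes from the same samples if you have them, add published equine MAGs, and classify them with GTDB-Tk. Keep bins over 50% complete and under 10% contaminated, including archaea.
- Add these to the iPHoP database and run all 300 phages. Accept scores of 90 or more for genus calls, and treat 75 to 90 as tentative family assignments.
- Extract more spacers with MinCED from the bulk assemblies, allowing at most one or two mismatches across the whole spacer.
- Search the host genomes for matching prophages, starting at 90% identity over several kilobases. Require flanking bacterial genes, because free phage contigs are often misbinned.
- Cluster the remainder with reference phages in vConTACT2, and transfer hosts provisionally where cluster members agree.

Use your 40 as a consistency check, and record the evidence and taxonomic rank for each call. Getting 13% from spacers is normal, and many will remain unassigned.

If you have no bulk data, sequencing a few samples is the best next purchase. For important phages that still lack hosts, try Hi-C on frozen, unfiltered feces, which can link phage DNA to the cells carrying it.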